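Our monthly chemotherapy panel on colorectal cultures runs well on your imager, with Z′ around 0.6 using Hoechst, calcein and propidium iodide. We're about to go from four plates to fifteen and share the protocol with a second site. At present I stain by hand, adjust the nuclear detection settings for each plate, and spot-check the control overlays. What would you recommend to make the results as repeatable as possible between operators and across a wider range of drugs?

The most useful change is to stop adjusting nuclear detection for each plate. A Z′ of 0.6 says the controls separate well, but manual tuning won't transfer between operators. Build one pipeline with illumination correction and either a bounded automatic threshold or a fixed StarDist or Cellpose model. Test it on old plates, including sparse, crowded and dying wells, then lock the version. Keep size limits generous, since new drugs will enlarge, shrink and fragment nuclei.

Next, standardize staining with a single no-wash addition of fresh master mix, by dispenser or electronic multichannel. Keep your working concentrations and incubation, and stagger plates by the imaging time so that plate fifteen waits no longer than plate one. Calcein AM hydrolyzes in aqueous solution, so dilute it for a few plates at a time.

Use live cell count (calcein positive, PI negative) as the main readout, because percent viability misses arrest and detached cells. Count an extra plate at dosing and calculate growth rate (GR) metrics, which reduce differences caused by proliferation rate. Check new drugs in treated, unstained wells, as doxorubicin, for example, fluoresces in the PI channel.

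Put vehicle and kill controls on every plate, at least six each in 96 wells or sixteen in 384, plus a reference curve such as SN-38 in each run. Agree on acceptance limits beforehand, for instance Z′ of at least 0.5, vehicle CV below 15% and reference potency within threefold of its historical value. Keep checking overlays, but include mid-dose and top-dose wells, where segmentation is likeliest to fail.

For each new drug, confirm that nearly every cell body has one nucleus, in which case nuclear detection is adequate. Fragments inflate counts, and an occasional compound may leave cells with neither Hoechst nor PI signal, so they go uncounted. If either happens, segment bodies from calcein without nuclear seeds, add the PI-positive dead cells to get the total, and report the fractions with fragmented or undetectable nuclei.

Give the second site the same authenticated, mycoplasma-free cell bank, serum lot, passage limits, seeding density and drug stocks. Match pixel size and control signal-to-background rather than copying exposure times. Before starting, have both sites analyze one image set, then run the same drug plate on three days, which separates analysis differences from bench differences. Rehearse one full fifteen-plate day too, with identical plates first and last to reveal drift.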